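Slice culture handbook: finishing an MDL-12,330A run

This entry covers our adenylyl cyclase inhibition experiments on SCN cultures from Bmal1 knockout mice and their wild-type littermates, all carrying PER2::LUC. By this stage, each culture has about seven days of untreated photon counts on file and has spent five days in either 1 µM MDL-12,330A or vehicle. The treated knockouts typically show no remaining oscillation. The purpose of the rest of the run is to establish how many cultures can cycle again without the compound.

1. Reserve up to two weeks for two washouts. Knockouts seldom restart after the first, even though littermates do so at once. Stopping there would undercount recovery.
2. List each culture's pretreatment peak intervals. Knockouts run irregularly, at about 18 hours on average, so each needs its own reference.
3. Set aside some treated knockouts to receive fresh inhibitor at both transfers. They reveal whether handling is enough to restart cycling. Put littermates and vehicle cultures through both drug-free changes to keep the comparison fair.
4. For the first washout, place each membrane in a clean dish with 1.2 mL of prewarmed, inhibitor-free medium containing 0.1 mM luciferin. Seal it and return it to the recorder at 36 °C.
5. Collect three to seven days of counts, so that even the culture's slowest baseline cycle could repeat several times. Keep the flat knockouts, because silence is normal at this point.
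6. **Wash out again in the same way, then collect at least seven more days.** This is when most knockouts restart. Do not swap this step for additional rinses on day one, as that shortcut is untested.
7. Detrend the traces and look for recurring peaks, checking their intervals against step 2. Ignore an isolated peak after a transfer, which the medium change itself can cause. Do not insist on a regular 24-hour cycle, which these cultures never had.
8. Log the proportion cycling after each washout separately. Only now should you challenge silent cultures for viability or describe them as persistently suppressed, because earlier silence cannot support that conclusion.

Nobody knows whether the second change clears leftover compound or stimulates the network. The supporting evidence is thin and does not cover other doses or other clock mutants. Treat these timings and controls as starting points, and use the log from step 8 to check them.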